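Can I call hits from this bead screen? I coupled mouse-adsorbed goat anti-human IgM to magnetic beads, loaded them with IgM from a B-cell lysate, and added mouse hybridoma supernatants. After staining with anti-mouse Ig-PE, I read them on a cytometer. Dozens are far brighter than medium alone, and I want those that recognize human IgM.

Calling them now could count every IgM secretor as a binder. Even after adsorption, your capture serum may bind mouse IgM directly, and anti-mouse Ig stains it whatever its specificity.

Screen in parallel with fluorescent protein G, which ignores IgM. Use beads carrying F(ab')2 capture antibody, since protein G binds intact goat IgG. Pursue wells that need lysate and stain with both detectors, and isotype the remaining hits before discarding any. Antisera vary, so check yours by adding irrelevant mouse IgM to unloaded capture beads and staining with your original conjugate.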